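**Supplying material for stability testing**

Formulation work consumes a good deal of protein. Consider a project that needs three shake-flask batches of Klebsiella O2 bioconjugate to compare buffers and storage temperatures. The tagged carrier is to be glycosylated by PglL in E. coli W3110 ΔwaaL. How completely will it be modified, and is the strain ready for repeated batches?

Deleting waaL suffices for some conjugates, but here the apparently idle wbbH-wbbL genes suppress glycosylation. Removing them can turn roughly one-tenth conversion into nine-tenths.

Before committing to batches, run induced lysate and a transferase-free control on an unsaturated anti-tag blot. Express the ladder above the bare carrier as a fraction of total carrier signal. A mostly glycosylated product justifies keeping the host. When the fraction is small despite verified O2 synthesis, delete wbbH through wbbL, compare conversion and yield per litre with the parent, and make all three batches in the better strain.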